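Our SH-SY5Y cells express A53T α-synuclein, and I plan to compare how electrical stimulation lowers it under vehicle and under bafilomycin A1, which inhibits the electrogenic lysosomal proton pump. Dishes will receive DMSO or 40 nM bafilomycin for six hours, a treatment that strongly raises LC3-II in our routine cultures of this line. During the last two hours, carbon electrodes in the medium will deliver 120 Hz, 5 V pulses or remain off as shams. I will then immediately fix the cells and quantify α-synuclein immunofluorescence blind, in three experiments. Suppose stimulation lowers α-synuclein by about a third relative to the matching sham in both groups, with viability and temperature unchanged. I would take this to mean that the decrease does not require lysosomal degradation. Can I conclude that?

Let's see what has to be true. If stimulation removes the same fraction while lysosomes can't degrade anything, the loss happens some other way. Secretion, the proteasome or even epitope masking would all fit your wording. Dying cells and heating are covered, and the matching shams account for bafilomycin shifting the baseline. So it all rests on lysosomes really being blocked in the dishes that get both treatments.

Four hours at 40 nM should establish a block before the pulses start, and your LC3-II result supports that. But that result comes from routine, unstimulated cultures. Does the block last through two hours of stimulation?

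Could the field itself drive protons in, given that the pump is electrogenic? If the electrodes are about a centimetre apart, a lysosome sees less than a millivolt, so I doubt it. Could carbon adsorb the drug, or electrode reactions destroy it? Possibly, although bafilomycin binds tightly, so recovery ought to be slow. The one I can't dismiss is the cell's own response. Pulses can act at the plasma membrane and alter calcium signalling, and cells regulate pump assembly and lysosomal counter-ion flow. A strong rise in LC3-II doesn't mean every pump is inhibited, so stimulation might get enough out of the remainder to restore some acidity and proteolysis.

And if stimulation works by boosting lysosomes, that's just the sort of thing it might do. You could then see α-synuclein fall in both groups, with lysosomes responsible in both. Similar percentages make that less likely, but three immunofluorescence experiments won't separate equal effects from a partial rescue. Nor would LC3-II settle it, since it would have built up beforehand and also depends on autophagosome formation.

So I wouldn't conclude that yet, only that the decrease persists with bafilomycin present. I'd run parallel dishes of all four conditions with a lysosomal proteolysis reporter, such as DQ-BSA, loaded equally and read across the stimulation window. If degradation stays blocked under bafilomycin plus stimulation, your interpretation is supported.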